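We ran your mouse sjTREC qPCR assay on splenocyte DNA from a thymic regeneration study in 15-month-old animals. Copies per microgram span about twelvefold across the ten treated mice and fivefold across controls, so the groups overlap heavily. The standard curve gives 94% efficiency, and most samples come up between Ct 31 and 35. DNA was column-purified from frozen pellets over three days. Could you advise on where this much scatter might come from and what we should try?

The likeliest explanation is real variation between old mice, compounded by measuring near the assay's quantification limit. Your 94% efficiency is fine, but it does not establish precision at Ct 31 to 35.

- Splenic composition varies with age. TRECs per microgram fall when B cells, myeloid cells or T cell clones expand, even if thymic output is unchanged. If you have cell counts and flow data, express results per spleen and per million T cells. Uneven regeneration could explain the wider treated range, so plot TRECs against thymus weight.
- Low copy numbers add noise. Ct 35 often represents about ten copies or fewer, where sampling alone contributes at least 30% variation. Run four to six wells with 200 to 500 ng each, provided that input is not inhibitory, and extend the standards to five or ten copies in carrier DNA.
- DNA input and quality may differ. Absorbance also counts RNA, while residual heme or ethanol inhibits PCR. Quantify by fluorescence, normalize to a single-copy reference such as Tfrc, and plot results by extraction day. If the days differ, re-extract spare pellets in batches balanced across groups.

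The quickest test is to rerun the three highest and three lowest samples on one plate, neat and diluted fourfold, for both sjTREC and the reference. Replicates differing by more than about half a cycle suggest sampling noise. A dilution shift well short of two cycles indicates inhibition and calls for repurification, although weak samples are better checked by spiking in about 1,000 copies of standard. If the spread shrinks after normalization, input was responsible. Tight replicates with the same spread point to the mice.

If copies remain too low, use bead-enriched T cells next time or try digital PCR. If the variation is biological, further PCR will not separate the groups. Analyze log-transformed values without discarding nondetects, and give more weight to thymic cellularity and absolute naive T cell counts, since splenic TRECs lag regeneration by weeks.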